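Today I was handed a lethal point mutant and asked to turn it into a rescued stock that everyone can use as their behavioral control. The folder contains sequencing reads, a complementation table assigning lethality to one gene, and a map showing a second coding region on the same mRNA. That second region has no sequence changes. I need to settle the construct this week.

Protein levels reflect how long a message lasts and how well it is translated, and here one message feeds two proteins. So a single changed base could drain both. My reads show only that the second frame is intact, and the complementation table speaks only to survival. If I replace just the named gene, I could give everyone a sluggish control that hides their phenotypes.

I will therefore keep both coding regions intact, arranged as in the genome, behind a promoter known to rescue.

The precedent is only one allele, so I should measure mine. I need repeated partner blots from controls, mutants and rescues, collected before the lethal stage. I will divide by loading control and then by the control animals' ratio. A single-gene line will help diagnostically: if it stays low while the full construct recovers, both products are affected.

Before distributing anything, I will score partner-related defects in all adults, including malformed ones, and run our assay against background-matched wild type. Could I be adding too much? Wild type with zero, one and two copies, controlled for insertion site, will tell me.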